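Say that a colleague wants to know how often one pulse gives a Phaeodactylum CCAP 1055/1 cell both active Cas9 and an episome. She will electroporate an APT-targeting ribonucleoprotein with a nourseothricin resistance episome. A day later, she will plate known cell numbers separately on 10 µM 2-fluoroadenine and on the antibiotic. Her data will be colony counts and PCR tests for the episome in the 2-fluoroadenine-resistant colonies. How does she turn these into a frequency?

The usual calculation treats each APT knockout as one colony, but on plates with 2-fluoroadenine alone, nearly all the obtainable colonies never appear.

Let N cells be plated, of which a fraction f lose both APT alleles. If a fraction s of those form colonies, the expected count is

C = N × f × s.

If a fraction q of the colonies carry the episome, the measured joint frequency is

J = C × q / N = f × s × q.

Thus s never cancels, and poor survival reads as poor co-delivery. Plating more cells raises C but leaves J just as low.

Adding 5 µg/ml adenine to the 2-fluoroadenine agar greatly increases s, although the knockouts lack the enzyme that salvages it. That dose inhibits cells with intact APT, so the separate episome plates should contain only 1 µg/ml adenine, with 100 µg/ml nourseothricin.

She should take C and q from the supplemented 2-fluoroadenine plates, confirm the edits by sequencing, and report J as the frequency of recovered doubly modified cells, a lower bound on joint uptake.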